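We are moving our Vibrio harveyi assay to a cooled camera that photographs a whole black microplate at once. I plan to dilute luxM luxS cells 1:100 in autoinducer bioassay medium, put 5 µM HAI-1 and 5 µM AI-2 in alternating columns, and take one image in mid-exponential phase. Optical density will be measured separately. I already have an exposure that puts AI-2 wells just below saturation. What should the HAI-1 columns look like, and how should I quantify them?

Light reflects the combined activity of receptors sharing one relay, and any receptor lacking its signal keeps pushing the cells toward darkness. Expect your HAI-1 columns to be about a thousand times dimmer than the AI-2 columns. A single exposure would suit a severalfold difference, but here it may record only noise and spill from neighboring wells.

1. Establish which signals will be present. Your cells retain CqsA, but little CAI-1 is expected before they approach stationary phase. Signal-specific reporters can check fluids sampled during growth. With only HAI-1, the appropriate comparison is the dark luxS cqsA mutant. Protease responses, kinase assays and published signal rankings will not give you the right exposure.

2. Design for that gap. Put HAI-1-only and vehicle wells on a separate plate from bright wells, with medium blanks on both. Take short and long exposures, reject saturated readings, subtract matching blanks and convert to counts per second. Plot logarithmically, reporting undetectable wells as upper limits.

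3. Add a grid of both compounds at 0, 0.1, 0.25, 1, 5 and 25 µM. AI-2 should flatten beyond about 5 µM. In its two lowest nonzero rows, expect 0.1 µM HAI-1 to give about twice the light, with little gain from more.

4. Divide corrected counts by optical density to obtain R. Synergy means that R(both) is greater than R(HAI-1) + R(AI-2) − R(vehicle).

5. Judge the HAI-1 stock by that boost, and make sure you have the D-isomer, since the L-isomer does almost nothing.

6. Image again after 14–16 hours with newly chosen exposures. HAI-1 wells may then be bright, possibly because CAI-1 has accumulated. That cause is not established, so compare a triple synthase mutant with and without a CAI-1 source.

Not every laboratory sees the same pattern. Measure the gap in your strain and medium before fixing the camera settings.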